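An enzymologist naturally assumes that NADH consumed by purified respiratory complex I was consumed by complex I. Yet preparations from the yeast Yarrowia can retain a second NADH-oxidising enzyme, NDH2, through two columns. Dead mutants then seem active, and an enzyme-free blank gives no warning.

An ecologist may likewise read the summed "plant pathogen" sequences in potted soil as disease pressure on the grass. But the category covers parasites of any plant, and a treatment difference can come mostly from one fungus, probably living on overlooked moss. Both measurements embrace more than the thing they are named after.

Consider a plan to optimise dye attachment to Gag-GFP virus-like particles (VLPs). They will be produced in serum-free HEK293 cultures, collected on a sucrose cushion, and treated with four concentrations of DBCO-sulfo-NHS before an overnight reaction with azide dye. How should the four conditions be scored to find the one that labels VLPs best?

Amine chemistry is as indiscriminate as the pathogen category, and extracellular vesicles survive the cushion as NDH2 survives the columns. Scoring total fluorescence could therefore reward better vesicle labelling. The severity is a particular fact about this system: although both particles bud from the same cells, the vesicle minority can capture almost all the dye even after optimisation, with only about one VLP in twenty detectably labelled.

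For each condition, test whether vesicles suffice to explain the signal. Obtain their share by comparing GFP-positive and total particle counts, and label mock-transfection vesicles at matched concentration and culture history. If vesicles were 20% of particles and took 3,000 dyes each, they would supply an average of 600 by themselves, so a mixture reading 600 would leave nothing to credit to VLPs. Rank the conditions by the remainder, and confirm the winner by imaging the fraction of GFP spots carrying dye.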